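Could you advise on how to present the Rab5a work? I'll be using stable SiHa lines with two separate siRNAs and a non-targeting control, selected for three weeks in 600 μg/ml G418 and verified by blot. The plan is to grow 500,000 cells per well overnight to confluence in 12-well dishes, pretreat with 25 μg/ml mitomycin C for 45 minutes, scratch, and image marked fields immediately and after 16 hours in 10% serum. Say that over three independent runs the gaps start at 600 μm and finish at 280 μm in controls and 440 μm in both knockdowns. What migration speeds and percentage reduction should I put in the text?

The control gap narrows by 600 − 280 = 320 μm in 16 hours, or 20 μm/h. Each knockdown gap narrows by 160 μm, or 10 μm/h. Because two edges advance, the speed of each is half the closure rate.

Calling this migration requires that division contribute little, since a proliferation difference caused by Rab5a loss would not cancel against the control. Here, both groups receive a substantial mitomycin C pulse, which should largely suppress division over the following 16 hours. That interval is also well short of a SiHa doubling time. To explain the result, residual division would have to supply an extra 160 μm of closure, half the control total, which is implausible under these conditions.

The other question is whether the treatments affect the lines unequally. G418 selection and siRNA expression are shared with the non-targeting control, and agreement between two sequences makes an off-target effect or selection accident unlikely. Equal seeding only overnight leaves little time for densities to diverge, and serum and starting widths match. Mitomycin toxicity could differ, but halving closure this way would probably produce visible rounding, detachment or holes in the monolayer. Intact sheets in the final images would make that a minor concern. Neither gap closes completely, so the endpoint does not cap the control rate.

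The figures to report are therefore 10 μm/h per edge for controls and 5 μm/h for each knockdown, a 50% reduction. Suitable wording is: “In mitomycin C-treated SiHa monolayers, Rab5a knockdown with either siRNA reduced the mean rate of wound-edge advance from 10 to 5 μm/h over 16 hours, a 50% reduction.” The methods should define this as the change in gap width divided by twice the elapsed time, with variation given across the three runs. The corresponding gap closures are 53% and 27%.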